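## A positive control can hide a Western blot false negative

A monoclonal antibody can detect a recombinant control on a non-reducing Western blot yet miss the natural protein entirely. Monoclonal 1C4 does this with the allergen Ara h 2. Natural Ara h 2 purified from roasted peanuts gives no detectable signal unless it is reduced, whereas tagged recombinant versions made in *Escherichia coli* or the plant *Nicotiana benthamiana* are detected either way.

The non-reduced natural protein is still there. It stains with Coomassie at the expected size, and pooled IgE from peanut-allergic patients detects it strongly on a blot.

With a disulfide-rich protein, it is tempting to omit reductant to protect the epitope and trust a recombinant control to validate that choice. Here, that approach makes authentic protein look absent or misidentified. The control shows that the reagents work, but not that the natural protein is detectable under those conditions.

## Why reduction matters for 1C4

The cause is unknown. One possibility is an altered net charge of the non-reduced protein. Another is that roasting or purification leaves a disulfide-dependent structure that hides the epitope, in which case processing would matter more than natural origin. Reduction restores detection whatever the explanation.

## Blotting Ara h 2 from roasted peanuts

Reduce the sample before running the gel. A 4× sample buffer that works contains 200 mM Tris, 300 mM dithiothreitol (DTT), 4% SDS, 40% glycerol and bromophenol blue. Workable blot conditions are heating at 95 °C for 10 minutes, loading 2 µg of purified protein per lane, transferring to nitrocellulose and probing with 1C4 at 1:1,000, followed by colorimetric alkaline phosphatase detection. Expect natural isoform bands near 16–18 kDa.

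## Choosing conditions for other antibodies and samples

Whether this failure extends to raw peanuts, crude extracts, other monoclonals, other proteins or ELISA isn't established. Reduction destroys some epitopes, so omitting it remains appropriate for antibodies that need intact disulfides. Non-reducing blots are also fine for detecting these recombinants with 1C4, and natural Ara h 2 with pooled patient IgE.

For an unvalidated antibody and sample, blot equal amounts of the natural protein with and without DTT in separated lanes of one gel. If the protein is detected only with DTT, the non-reducing condition gives a false negative.

For 1C4 blots of Ara h 2 purified from roasted peanuts, skip that comparison and reduce by default, even when the recombinant control works without DTT.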